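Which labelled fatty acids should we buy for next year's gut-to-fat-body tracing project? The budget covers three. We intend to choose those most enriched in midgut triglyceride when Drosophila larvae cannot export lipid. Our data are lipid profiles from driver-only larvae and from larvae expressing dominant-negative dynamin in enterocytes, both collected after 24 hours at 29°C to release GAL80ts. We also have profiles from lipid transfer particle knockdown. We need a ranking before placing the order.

The ranking needs a new, earlier collection. To see why, consider how a difference between the profiles develops.

For any fatty acid, the amount stored equals its starting amount plus accumulated uptake and synthesis, minus accumulated export and consumption. Subtract the control, assuming equal starting stores and similar synthesis and consumption, and you obtain

excess stored = export prevented − uptake lost.

Both terms are summed over the induction period. The excess reflects export only while the second term is small.

Early on, that is plausible. Droplets build within 3 hours, and at 6 hours the posterior midgut resembles one lacking lipophorin. By 24 hours, however, the droplets are strongly reduced. Lost uptake is a possible, untested cause. Whatever the cause, your late differences could be zero or negative for fatty acids that are normally exported in quantity, and you could buy the wrong tracers.

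Build the ranking this way.

1. Image Nile red at 0, 3, 6, 9, 12 and 24 hours in your own stage and diet, with shifted driver-only controls. The exact peak is unknown, as the evidence is qualitative and limited to second instars.
2. Select the earliest loading comparable to lipophorin knockdown, or default to 6 hours.
3. Hold larvae at 18°C until almost ready, and stagger their transfer to warm food so that all pools have equal induction.
4. Scale the internal standard from a total triglyceride assay of spare guts.
5. Confirm retention in stained siblings. Sparse droplets call for an earlier look.
6. For each fatty acid in triglyceride, calculate its amount per polar lipid in blocked guts minus the same ratio in controls, and rank the differences.
7. Check the leaders against your lipid transfer particle profiles. That knockdown retains lipid persistently, so those data remain usable. Compare proportions too, because totals reflect very different lengths of blockade.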